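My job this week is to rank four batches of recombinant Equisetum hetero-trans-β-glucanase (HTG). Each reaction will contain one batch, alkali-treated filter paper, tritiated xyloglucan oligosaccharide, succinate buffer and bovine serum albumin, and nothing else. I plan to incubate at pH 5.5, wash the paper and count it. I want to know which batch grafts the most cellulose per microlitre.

I should hold all four batches at pH 5.5, where HTG is most active. That pH causes trouble when the question is whether bacterial expansin stimulates HTG, since the boost is slight or absent there. For that question I would use pH 4.5, with albumin and a matched control such as empty-vector lysate. My tubes contain no expansin, so there is no stimulation to miss. I will run equal volumes in triplicate within the linear range, subtract inactive-HTG blanks, and rank the batches at pH 5.5 as planned.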